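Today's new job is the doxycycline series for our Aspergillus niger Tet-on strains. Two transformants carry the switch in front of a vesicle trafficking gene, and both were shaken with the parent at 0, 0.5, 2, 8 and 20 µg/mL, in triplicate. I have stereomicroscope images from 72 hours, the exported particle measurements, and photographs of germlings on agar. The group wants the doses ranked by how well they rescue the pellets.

What would rescue look like? I expect larger, rounder pellets, but the surface may recover unevenly. With the gene off, uniformly short hyphae should leave a neat outline. Partway back, patches of full-length hyphae could make it shaggy, taking solidity further from the parent in a culture that is actually improving.

That makes morphology number a risky shortcut. It is 2√A × S / (√π × D × AR), from area, solidity, maximum diameter and aspect ratio, or roughly (S/AR)^1.5. Suppose AR went from 1.45 to 1.25 and S from 0.87 to 0.75. The ratio would be 0.60 both times, and I would miss the change entirely. An overall distance with solidity in it would punish the shaggy pellets too.

So I'll give D, A, AR, S and the score a panel each, with flask means across doxycycline for both transformants and the parent. I'll also want 100 × pellet area / total fungal area, in case some doses leave much of the growth dispersed. The cutoffs between debris, free mycelium and pellets must come from viewing outlines, and any mats need removing.

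For every readout, I'll take the gap to the parent given the same doxycycline, then compare each dose with its neighbours. My n for intervals is three flasks.

Wherever the panels conflict, I need a close microscope view of the rims before judging. Am I seeing sound new hyphae, damaged ones or a failed mask? The patchy recovery idea was judged by eye and has a narrow basis, so it may not hold for our gene.

The ranking itself will use the gaps in diameter, aspect ratio and percentage pelleted. Area is nearly redundant, and solidity stays out unless the rims convince me that it follows rescue. I'll record tied doses, clashing readouts and anything still wrong, such as full-sized pellets that remain elongated.

Last, I'll measure hyphal length and length per branch in the germling photographs to see whether they back my order.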